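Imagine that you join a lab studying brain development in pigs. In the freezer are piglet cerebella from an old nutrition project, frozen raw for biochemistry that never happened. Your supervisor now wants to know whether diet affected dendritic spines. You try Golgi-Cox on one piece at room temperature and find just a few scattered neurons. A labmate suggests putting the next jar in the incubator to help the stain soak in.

That sounds sensible, because warmth does speed diffusion. But think about what else it speeds. Freezing damages membranes, and nothing has inactivated this tissue's enzymes. After thawing, the cells begin to dismantle themselves, probably before the stain arrives. Your sparse picture may be a picture of decay, and the incubator would make it sparser.

So you slow the decay and give the stain longer. Slice the tissue to 3 mm as soon as a blade will go through, and place it in solution that is already cold. Bury the sealed jar in ice water, away from light, and keep it there for thirty days. Swap in new, cold solution on days 1, 8, 15, 22 and 28. Halfway through, you may have plenty of cell bodies, but wait, because branches and spines take longer.

You can hope for several times as many neurons and far more spines, though you will follow dendrites a little less far. That expectation comes from sparse human evidence, so test it in pig by staining neighbouring pieces cold and warm, then counting at equal depth.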